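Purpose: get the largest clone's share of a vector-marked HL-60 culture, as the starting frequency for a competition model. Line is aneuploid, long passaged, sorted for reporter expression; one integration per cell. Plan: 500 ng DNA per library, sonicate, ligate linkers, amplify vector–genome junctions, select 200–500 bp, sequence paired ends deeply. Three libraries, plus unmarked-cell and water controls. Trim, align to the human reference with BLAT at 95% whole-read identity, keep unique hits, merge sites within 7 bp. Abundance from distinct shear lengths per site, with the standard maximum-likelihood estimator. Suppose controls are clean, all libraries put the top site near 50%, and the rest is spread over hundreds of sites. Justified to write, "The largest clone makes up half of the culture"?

Your abundance measure comes from the number of different fragment lengths seen at each mappable junction, so the question is whether that number tracks cells over the range you need.

With one integration per cell, each marked cell contributes one junction, and aneuploidy matters only if the vector-bearing chromosome is subsequently gained or lost. Sorting should make marked cells a good proxy for the culture. Clean controls argue against contamination, and counting lengths removes most PCR duplication bias.

However, a 200–500 bp window offers only about 300 distinct lengths. At roughly 7–10 pg per cell, 500 ng represents 50,000–70,000 cells, so a clone at one half supplies about 30,000 junctions. Even 5% recovery would put five molecules on each available length, filling nearly all of them. The maximum-likelihood estimator corrects for coincident lengths while enough remain empty, but near saturation it has little information left. Small clones would still be counted fairly well, so a clone at 80% could plausibly read as 50%. Your recovery is unknown, and neither deeper sequencing nor agreement among libraries of equal input rules this out.

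There is also the possibility of a clone that gives no reading. An integration in a repeat may fail the unique-hit rule, and one beside a rearrangement or in sequence absent from the reference may fail the 95% whole-read match. Losing a few small clones would matter little, but losing a large one would distort the denominator. A culture with an unmappable clone at 60%, your top site at 20% and the remainder at 20% would give exactly your result in all three libraries, with clean controls.

These errors act in opposite directions, and you cannot assume they cancel or treat 50% as a bound. Both can be tested with one measurement that depends on neither shear lengths nor alignment: droplet digital PCR for the top junction, divided by an internal vector sequence in the same DNA. A ratio near one half would confirm the share and leave no room for an appreciably larger hidden clone.

The sentence is therefore not yet justified. For now, write, "The top uniquely mapped site accounts for about half of the estimated abundance among mapped sites," and obtain the digital PCR ratio before setting the model's starting frequency.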